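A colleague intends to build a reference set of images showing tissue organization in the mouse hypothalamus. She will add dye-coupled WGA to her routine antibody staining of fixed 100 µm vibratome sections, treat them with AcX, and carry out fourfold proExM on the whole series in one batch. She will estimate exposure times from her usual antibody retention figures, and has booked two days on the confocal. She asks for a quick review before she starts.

The weak point is treating WGA like an antibody. Its signal is poorly retained with standard anchoring in expanded mouse brain, so antibody figures cannot predict her exposures, and she risks a whole series of dim images. Biotinylated WGA held by streptavidin acrylamide comes out brighter. Labs do not all get the same result, so she should try three consecutive sections first.

The first follows her plan. The second, mildly permeabilized, gets 20 hours in biotinylated WGA at 16.7 µg/mL, a wash, 20 hours in streptavidin acrylamide at 20 µg/mL, and another wash, all at room temperature and without free biotin. She then anchors with AcX, gels, digests and washes, adds ATTO643 biotin at 6 µg/mL overnight, and washes and expands. The third repeats the second without WGA, revealing signal from tissue biotin or nonspecific binding.

She should image them with the same settings, including the section centers. If her own stain shows the anatomy, she can run the batch unchanged. If neither stain does, she should check staining and penetration before gelling. If hers is dim and the second section is clearly the brightest of the three, she should accept the two extra incubations and switch.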